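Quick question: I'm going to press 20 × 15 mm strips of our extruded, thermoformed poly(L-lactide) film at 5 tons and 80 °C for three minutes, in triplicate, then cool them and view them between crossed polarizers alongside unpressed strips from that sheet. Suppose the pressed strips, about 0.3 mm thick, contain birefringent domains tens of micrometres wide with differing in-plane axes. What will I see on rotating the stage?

You should see a mosaic whose patches brighten and dim at different stage angles, each repeating every 90°, with no position at which the whole strip goes dark.

Taking one domain first, it is darkest when its axis lies along either polarizer and brightest 45° from there. Its neighbour has a different axis, so it reaches its minimum at another angle, and the pattern will seem to twinkle as you turn. At 0.3 mm, the light may cross several domains, so I'd expect many patches to dim or change interference colour without going black. The cleanest extinction will be at thin edges or where one orientation spans the thickness.

Could the history of extrusion and thermoforming matter? It might influence whether domains form in another film, but given that these strips contain them, their origin doesn't change the optics. Your unpressed strips also share that history, so they will show what was there beforehand. They should stay dark if amorphous and unoriented, or extinguish fairly uniformly if they retain processing orientation.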